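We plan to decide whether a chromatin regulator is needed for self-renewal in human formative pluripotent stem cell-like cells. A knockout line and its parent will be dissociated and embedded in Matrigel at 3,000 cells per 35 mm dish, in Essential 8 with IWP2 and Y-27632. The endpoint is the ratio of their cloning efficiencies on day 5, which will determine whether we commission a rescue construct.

A hasty ratio could blame the knockout for losses caused by the medium. Sparse single cells in this system die despite Y-27632, so both counts could be too small to compare reliably.

**Culture conditions.** Both lines will receive 1% human serum albumin (100 mg per 10 mL of Essential 8, filter-sterilised), together with 10 µM Y-27632 and 2 µM IWP2, for all five days. Albumin brings survival to roughly the level obtained with CloneR.

**Medium check.** Because results differ between labs, each line will be seeded in triplicate both with and without albumin, using one Matrigel lot.

**Calculation.** Percentage efficiency for each dish will be 100 × day-5 colonies / 3,000. We will divide the knockout mean by the parental mean within each medium, taking the albumin condition as primary. If the parent clones poorly in both media, we will try 10% CloneR in place of albumin and Y-27632, and review dissociation, density and Matrigel lot.

**Decision.** We will commission the rescue construct only for a deficit that persists in medium where the parent clones well.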